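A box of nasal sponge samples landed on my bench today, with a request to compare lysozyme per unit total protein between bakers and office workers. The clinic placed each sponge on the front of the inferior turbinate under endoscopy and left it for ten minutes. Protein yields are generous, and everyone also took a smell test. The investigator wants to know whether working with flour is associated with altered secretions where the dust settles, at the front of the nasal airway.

Do these sponges hold the mucus we care about? I would doubt it if the target were Bowman's gland secretion. A sponge aimed at the olfactory cleft probably picks up mostly respiratory mucus, however good its yield, and a small head-down lavage is then the better choice. But these sat on the inferior turbinate, which is respiratory mucosa, and its mucus is exactly what the question concerns. The sponges suit the job. I will assay them, divide lysozyme by total protein, and compare the groups as requested.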